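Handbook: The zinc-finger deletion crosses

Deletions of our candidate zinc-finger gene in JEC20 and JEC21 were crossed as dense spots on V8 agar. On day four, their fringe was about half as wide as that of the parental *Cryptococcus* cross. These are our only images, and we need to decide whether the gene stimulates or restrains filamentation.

Day-four edges miss the onset. A repressor mutant can filament by about 8 hours yet end up with less fringe.

1. Spread diluted, count-matched crosses thinly on moist V8 agar slides at 26°C to separate the cells.
2. Examine them around 8–9, 18 and 44 hours to see which starts first.
3. Compare filaments per cell in the sparse interior, since edges can reverse the ranking. Earlier, more plentiful mutant filaments indicate that the gene restrains filamentation. Later, scarcer ones suggest stimulation.

Findings differ among labs, so confirm that overexpression does the reverse.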